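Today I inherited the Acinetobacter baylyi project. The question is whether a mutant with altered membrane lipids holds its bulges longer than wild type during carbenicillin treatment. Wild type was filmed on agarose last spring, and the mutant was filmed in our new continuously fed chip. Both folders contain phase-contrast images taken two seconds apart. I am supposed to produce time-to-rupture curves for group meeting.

My difficulty is that strain and platform changed together. Bulges burst because they keep enlarging, and even a mild current can detach them, after which they stop growing and linger. The mutant could look tougher simply because it was perfused. I therefore need wild type in the chip, with the same flow rate, drug and medium switch, before comparing strains.

I will start each clock at a fitted radius of 0.2 μm and follow the bulge itself until it ruptures. If a gap opens or it moves independently, I will log detachment and track bulge and body separately. Anything that leaves view or outlasts the movie gets censored.

Could I just delete the detached ones? No, because longer-lived bulges have more chances to come loose. I will treat detachment as a competing outcome, give its fraction for each strain, and show lifetimes with and without those bulges, using bootstrap intervals.

The support for this is thin and comes from E. coli, so I will plot radius against time for our longest survivors. Plateaus after separation would implicate detachment here too.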